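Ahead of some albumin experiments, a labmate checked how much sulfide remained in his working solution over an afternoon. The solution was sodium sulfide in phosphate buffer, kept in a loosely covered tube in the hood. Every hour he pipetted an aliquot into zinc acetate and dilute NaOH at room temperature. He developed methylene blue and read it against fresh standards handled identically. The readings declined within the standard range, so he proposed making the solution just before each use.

His interpretation is sound. Weak color can be misleading when sulfide first has to be released from protein. In that setting, ascorbate in hot NaOH depresses the yield, and brief heating can leave release unfinished, so a low reading may reflect the preparation.

His tube, however, held only sodium sulfide and buffer. The sulfide was already free, and the aliquots met neither ascorbate nor heat. There is no release step to improve, and detergent or a long incubation at 95 °C would serve no purpose. Immediate capture with zinc is the usual and appropriate treatment.

He can finish the calculation in the ordinary way. He should subtract the blank from each absorbance, divide by the slope of the standard curve and multiply by any dilution factor. Dividing each concentration by the starting value gives the fraction remaining. A decline is expected, because dissolved sulfide oxidizes in air and escapes as hydrogen sulfide. He should go ahead with freshly prepared solution and keep it tightly capped in the hood.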